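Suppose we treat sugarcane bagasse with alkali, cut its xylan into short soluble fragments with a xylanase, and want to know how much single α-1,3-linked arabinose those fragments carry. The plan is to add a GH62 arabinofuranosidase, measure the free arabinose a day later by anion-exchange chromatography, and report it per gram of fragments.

Reporting that release as the total risks an undercount. Let I be the isolated arabinose and N the arabinose with a decorated neighbouring xylose. Linkage alone predicts a release of I + N. Yet at least one GH62 leaves arabinoses on consecutive xyloses untouched, and also spares one in a fragment with methylglucuronic acid immediately towards the reducing end. For these arrangements it yields only I, whereas a GH51 that removes both classes yields I + N.

So incubate three aliquots for 24 h at 21 °C, with 2 μM GH62, 2 μM GH51 or no enzyme. After subtracting the blank, N = GH51 release − GH62 release.

That equation assumes your enzymes behave this way, and laboratories disagree. Test both on mixed standards bearing isolated and adjacent arabinoses, following the starting peaks because the products can be identical. Interpret the difference as N only if GH62 spares just the adjacent pair and GH51 clears both. Neither enzyme releases xylose-capped arabinose.

For the bagasse, report the GH51 figure once that enzyme has cleared both standards.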